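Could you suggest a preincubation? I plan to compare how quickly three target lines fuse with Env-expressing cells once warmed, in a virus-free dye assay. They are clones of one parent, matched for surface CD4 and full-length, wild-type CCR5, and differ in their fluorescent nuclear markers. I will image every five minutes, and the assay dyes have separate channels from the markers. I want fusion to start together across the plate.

Marker fluorescence might be mistaken for dye transfer, but your separate channels take care of that.

You will be giving several lines one holding temperature, which can handicap any whose working range lies elsewhere. For that to happen through the coreceptor, the lines must differ in how they engage it. CCR5 lacking its N-terminus does differ: when rescued with a sulfated peptide, it appears to engage slowly and only with peptide bound, so it needs peptide throughout a warmer hold, near 27°C.

All your lines carry the same intact receptor, and the customary cold arrest is suited to exactly that. Combine effectors and targets, hold the whole plate at 18°C for two hours, then shift it to 37°C and begin imaging, counting time from the shift.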